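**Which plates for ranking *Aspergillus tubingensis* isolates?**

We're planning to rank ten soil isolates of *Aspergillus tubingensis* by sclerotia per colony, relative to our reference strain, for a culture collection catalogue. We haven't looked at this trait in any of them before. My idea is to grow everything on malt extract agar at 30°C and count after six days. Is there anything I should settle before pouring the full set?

**Best answer:** Counting on plain agar is customary, but capable strains can score zero there, as happens in *A. niger*. In that species, 1% (v/v) Triton X-100 in malt extract agar induces sclerotia. Its performance in yours isn't established, so first grow your reference with and without it, using about 25–100 conidia per plate and looking on days 6 and 14. If only Triton works, rank Triton-induced formation on those plates. If both work, plain agar may suffice. If neither does, try potato dextrose or oatmeal agar with 1% Triton, and start ranking once the reference responds.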